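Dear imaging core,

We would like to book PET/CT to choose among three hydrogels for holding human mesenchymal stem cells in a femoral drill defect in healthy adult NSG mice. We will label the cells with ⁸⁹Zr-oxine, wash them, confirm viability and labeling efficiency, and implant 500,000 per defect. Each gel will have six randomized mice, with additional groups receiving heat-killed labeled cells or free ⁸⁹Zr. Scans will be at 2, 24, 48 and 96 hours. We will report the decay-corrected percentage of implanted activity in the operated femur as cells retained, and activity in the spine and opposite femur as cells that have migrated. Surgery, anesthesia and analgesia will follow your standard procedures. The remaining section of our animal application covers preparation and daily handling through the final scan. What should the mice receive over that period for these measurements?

The scanner will follow zirconium whether or not it is still inside a cell, and every site you plan to measure is bone. Some implanted cells will probably die over four days, and living ones can leak label. Released zirconium binds avidly to bone mineral, so I would expect activity at the drill site to mimic retention and activity in the spine and opposite femur to mimic migration. A gel that kills more cells could even appear to perform well.

I considered whether your existing steps cover this. Washing and viability testing establish what goes in, but cannot prevent later release. The heat-killed and free zirconium groups will reveal the artifact, yet I could not simply subtract them, because each gel may release a different amount on a different schedule. Fasting and glucose control would matter for FDG, but have no bearing on this label. Immune rejection should be minor in NSG mice, although death from poor oxygen supply remains likely.

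What would help is catching the released metal before it reaches mineral. Deferoxamine binds zirconium tightly, and the complex clears through the kidneys, which should work well in healthy adults. It enters cells poorly, so I expect it to leave most intracellular label alone. It also disappears quickly and is unlikely to retrieve much zirconium already fixed in bone, which favors continuous delivery over an injection before each scan. I am fairly confident this would reduce distant skeletal uptake, but less sure about the defect, where exposed mineral lies right beside the cells.

I would therefore request continuous deferoxamine by subcutaneous osmotic pump, running from before implantation through the 96-hour scan in every gel and control group, with normal food and water. The pump should be CT compatible and placed away from the measured bones. My first precaution is to settle the dose with our veterinarian in a small pilot, comparing free zirconium in the defect with and without chelator and using the lowest effective dose, since iron chelation can alter stem cell behavior. The second is to change bedding before each scan, because radioactive urine on the hind limbs could be counted as femoral signal.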